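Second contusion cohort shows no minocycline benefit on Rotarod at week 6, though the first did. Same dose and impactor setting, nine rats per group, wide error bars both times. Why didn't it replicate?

Most likely, both cohorts were too small to give a consistent answer. Nine rats per group gives 80% power only for an effect of about 1.4 standard deviations. A real benefit of 0.8 would reach significance about a third of the time, and be overestimated when it did. The first result could also be a false positive, as minocycline's benefit after contusion is uncertain.

Start by plotting the individual rats and fitting both cohorts together, with treatment, cohort, their interaction and pre-injury latency. If the second cohort's confidence interval comfortably includes the first estimate, the results may not really conflict. Report both, with the pooled effect.

Check any zeros, since even trained rats may refuse after injury, and scoring that as 0 s adds variance and dilutes differences. With a thoracic lesion, a rat that's trying should still grasp with its forepaws. That criterion is unvalidated, so have two blinded raters check any video. Keep zeros for rats that try and fail, count refusals by group, and analyse them both as missing and as zero.

Next, compare the vehicle groups, because the same impactor setting doesn't guarantee the same injury. Check recorded impact values, first-week deficits and lesion size or spared tissue. Milder injuries can recover by week 6 and leave nothing to improve, while severe ones can pin both groups near the floor. If the groups separated earlier and then converged, the drug may only speed recovery.

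If severity matches, check drug delivery. Minocycline degrades in solution, and a later first dose can lose the benefit, so compare lots, preparation and timing. Make it fresh, protect it from light and fix the injury-to-dose interval. A shift in pre-injury latencies would instead point to handler, training or body weight, so keep one blinded tester and train to a set criterion.

For a deciding study, I'd use about 26 rats per group to detect 0.8 standard deviations, or 17 if only a full standard deviation matters, plus spares for losses and refusals. Randomise within each surgery day, set impact exclusions and refusal rules beforehand, and record attempts separately from latency. Run three trials per session and average those attempted. Make the weekly recovery curve the primary outcome, using open-field locomotor scores unless Rotarod participation is good. Add horizontal ladder errors, which often reveal deficits after Rotarod recovers. If those numbers are out of reach, run blinded histology on any stored tissue before committing more animals.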